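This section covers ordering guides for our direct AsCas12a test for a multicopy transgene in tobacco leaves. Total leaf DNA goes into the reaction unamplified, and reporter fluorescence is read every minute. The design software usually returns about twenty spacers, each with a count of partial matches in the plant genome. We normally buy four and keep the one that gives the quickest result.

1. Score each guide's first eight spacer bases, because match counts are insufficient. Leaf DNA can slow equally matched guides by severalfold different amounts.
2. Shortlist seeds with at least five purines, then favor low GC, because these usually lose the least speed.
3. Avoid seeds rich in pyrimidines, especially uracil, because these usually lose the most.
4. Test the four purchases with target added to wild-type leaf DNA, because the trend rests on limited evidence. Keep the guide that reaches half its blank-subtracted plateau first.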